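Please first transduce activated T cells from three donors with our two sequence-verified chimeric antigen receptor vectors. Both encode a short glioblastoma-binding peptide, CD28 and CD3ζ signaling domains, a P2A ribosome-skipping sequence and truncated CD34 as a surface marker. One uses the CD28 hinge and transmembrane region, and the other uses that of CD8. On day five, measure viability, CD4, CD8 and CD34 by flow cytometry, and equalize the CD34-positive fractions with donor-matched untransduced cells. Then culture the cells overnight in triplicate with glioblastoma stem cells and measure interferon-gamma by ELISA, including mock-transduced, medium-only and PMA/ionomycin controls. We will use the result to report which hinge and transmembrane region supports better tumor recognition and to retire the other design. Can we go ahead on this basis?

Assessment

Donor variation and unequal transduction could each produce a false difference between the vectors, but both constructs are tested within each donor, CD34-positive fractions are equalized, and viability and subset composition are measured. Signaling without antigen could also inflate interferon-gamma, but this would appear when each product is cultured in medium alone. Mock-transduced cells account for alloreactivity against the tumor.

Matching on CD34 carries a further implication, namely that marker-positive cells display comparable amounts of receptor. P2A links the two proteins only during translation. Afterward, each folds, travels to the membrane and turns over independently. Truncated CD34 can therefore reach the surface normally while the receptor is retained in the endoplasmic reticulum, degraded or rapidly internalized. The hinge and transmembrane region influence precisely these steps, and they are the parts being varied. With only a short peptide as the binder, the hinge also makes up most of the extracellular domain, so exchanging it could substantially alter folding and display.

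Two cultures with identical CD34 staining could thus carry very different amounts of surface receptor. Lower interferon-gamma might mean that one hinge engages the tumor poorly, or that the receptor scarcely reaches the surface, a defect that a different leader or junction might repair. Sequence verification cannot distinguish these possibilities, and PMA/ionomycin bypasses the receptor entirely. Agreement among three donors would not help either, since a trafficking defect would follow the construct into each.

The coculture can proceed, but CD34 matching alone does not justify the recognition claim or retiring a design. Unequal display is a plausible risk rather than a certainty, though the present measurements clearly cannot exclude it. Add direct surface staining of the receptor to the day-five panel, using a reagent against the shared peptide or, failing that, an identical extracellular tag. If surface levels are comparable among CD34-positive cells, a consistent cytokine difference supports the choice. If they differ substantially, report an expression difference and leave recognition unresolved.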